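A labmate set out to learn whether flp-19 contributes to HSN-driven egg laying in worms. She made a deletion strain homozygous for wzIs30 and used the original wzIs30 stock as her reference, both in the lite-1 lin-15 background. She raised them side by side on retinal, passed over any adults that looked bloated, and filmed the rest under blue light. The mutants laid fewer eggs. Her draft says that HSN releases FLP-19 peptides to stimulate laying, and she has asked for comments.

The claim is premature, because the mutants might simply have more malformed neurons. Some wzIs30 homozygotes develop abnormal HSNs, and a mutation can increase that vulnerability, so a matched reference does not settle the matter. Skipping bloated adults is no guarantee either. If the deletion itself causes egg retention, that filter removes the most affected mutants.

She should repeat the assay with one copy of the transgene, which normally leaves HSNs intact and responsive. For each genotype, she needs to mate males homozygous for wzIs30 to otherwise identical hermaphrodites without it, retaining lite-1 and lin-15 throughout. Fluorescent late L4 daughters are the heterozygotes. After 24 hours on all-trans retinal, she should score roughly 20 per group during 60 seconds of light, alongside retinal-free controls. Each repeat needs new matings, because selfing brings homozygotes back.

She must also inspect HSN somas, processes and vulval synapses by YFP in all genotypes, including any rescue line. How much the damage lowers counts is unmeasured. A deficit that persists with normal anatomy would support a signaling role.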